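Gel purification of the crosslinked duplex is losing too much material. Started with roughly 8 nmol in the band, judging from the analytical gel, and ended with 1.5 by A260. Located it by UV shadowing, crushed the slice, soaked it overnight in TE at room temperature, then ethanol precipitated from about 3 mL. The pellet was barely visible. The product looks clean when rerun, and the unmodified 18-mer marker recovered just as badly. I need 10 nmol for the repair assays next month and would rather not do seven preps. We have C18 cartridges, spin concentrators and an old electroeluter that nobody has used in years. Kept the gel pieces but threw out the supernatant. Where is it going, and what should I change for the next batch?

Most of it probably went out with the supernatant. Short DNA precipitates poorly from 3 mL, especially without added salt, and some will still be in the gel. The marker's equally poor recovery argues against a crosslink problem.

To check, soak the saved pieces again, filter, and read the A260. Several nanomoles means elution was limiting, while very little implicates precipitation or an optimistic 8 nmol estimate.

For the next batch:

1. Cut tightly and shadow briefly to limit UV damage. Crush finely, then freeze and thaw.
2. Rotate overnight in about three gel volumes of TE with 0.3 M NaCl, then repeat for a few hours. Use 37 °C if the crosslink tolerates it.
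3. Filter out the gel and load slowly onto C18 conditioned with acetonitrile, water and then 0.1 M triethylammonium acetate.
4. Wash with 5 to 10 mL of water, elute with three 1 mL portions of 50% acetonitrile, and dry down. Reanneal in assay buffer.

Keep every fraction until you've measured it. Recovery of 50 to 70% is realistic, so plan on two or three preps, and rehearse with the marker first.

If C18 disappoints, use a 3 kDa concentrator, or reduce to 300 µL and precipitate with 0.3 M sodium acetate, 10 mM magnesium chloride, glycogen and three volumes of ethanol. Only revive the electroeluter if DNA stays in the gel.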